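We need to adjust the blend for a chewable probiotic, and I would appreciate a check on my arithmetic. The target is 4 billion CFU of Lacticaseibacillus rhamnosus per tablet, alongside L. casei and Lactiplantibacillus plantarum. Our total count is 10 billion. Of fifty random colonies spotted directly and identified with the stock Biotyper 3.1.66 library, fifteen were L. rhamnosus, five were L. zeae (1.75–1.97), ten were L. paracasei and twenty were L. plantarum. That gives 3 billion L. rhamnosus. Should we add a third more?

Hold the blend change, because the shortfall may come from the identifications. With direct spots and that library, probiotic isolates called L. zeae at 1.7–2.0 are most likely L. rhamnosus. It is natural to credit them to your L. casei ingredient, a close relative with just one library spectrum. However, L. rhamnosus can miss all thirteen of its own entries, and you might lose roughly a quarter of its colonies this way. That proportion is poorly established, so test the isolates instead of applying a correction factor.

1. Open the ranked matches for the five colonies. A near tie with L. casei well above 2.0 would tentatively point to that species, but your scores are lower.
2. Respot them with 70% formic acid to try for better spectra.
3. Test them first with L. rhamnosus primers that exclude L. zeae and L. casei. Use known L. rhamnosus as the positive control, and those two species plus L. paracasei as negatives.
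4. If amplifiable DNA gives a negative, move to L. casei and L. paracasei assays, followed by housekeeping gene or genome sequencing.
5. Confirm positives with an independent PCR or 16S sequencing. Do not rely on 16S to distinguish L. casei from L. zeae.
6. Reconcile the results with your ingredients. Your L. rhamnosus and L. paracasei calls are likely sound, and material supplied as L. casei often proves to be L. paracasei.

Then multiply the total count by the fraction of colonies that are L. rhamnosus. If all five confirm, the estimate becomes 10 billion × 20/50, or 4 billion per tablet, which is your target.

Fifty picks still leave a 95% margin of more than a billion either way. Identify more random colonies before deciding on any adjustment, and put further weak L. zeae calls through the same checks.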